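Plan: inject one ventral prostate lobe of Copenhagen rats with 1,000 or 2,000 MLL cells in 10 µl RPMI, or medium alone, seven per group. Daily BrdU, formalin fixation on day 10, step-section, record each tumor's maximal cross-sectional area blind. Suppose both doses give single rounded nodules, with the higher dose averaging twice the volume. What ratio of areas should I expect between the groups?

The measurement is an area, while the twofold difference is in volume, so the conversion depends on shape. A single maximal section could misrepresent tumors that were branched, multifocal or flatter in one group. Here both doses give single rounded nodules, so the largest section is a good guide to size. Step-sectioning may miss the exact center, but the loss is small: a cut 0.1 mm off center in a nodule of 1 mm radius underestimates the area by just 1%.

For similar shapes, volume scales with the cube of the radius and area with its square. Doubling the volume increases the radius by 2^(1/3), or about 1.26, and the area by 2^(2/3), or about 1.59.

Expect maximal areas in the 2,000-cell group to average about 1.6 times those in the 1,000-cell group, with some sampling scatter from having seven rats in each. The medium-only rats have no tumors and do not enter the ratio.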